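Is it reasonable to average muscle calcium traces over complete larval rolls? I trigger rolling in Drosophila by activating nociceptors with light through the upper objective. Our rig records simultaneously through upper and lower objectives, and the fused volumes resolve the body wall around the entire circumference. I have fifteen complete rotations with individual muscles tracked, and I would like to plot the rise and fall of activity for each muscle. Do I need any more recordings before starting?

You can start with what you have. Extra recordings become necessary when the microscope sees only the side being stimulated. Larvae roll toward nociceptive input, so such movies mostly catch muscles contracting into the bend, while relaxation takes place out of sight. Your volumes cover the whole circumference. Whichever way an animal rolls, you record the muscles entering the bend and those leaving it, so the trigger cannot decide which phase reaches your dataset.

Do the ordinary cycle average. Calculate ΔF/F for each tracked muscle, and count it as active where brightening accompanies shortening. Convert time using phase = (t − t0)/T, where t0 marks the centering of a middle segment's ventral midline in one fixed view and T is the time to its next centering there. Mirror the clockwise rolls to match the counterclockwise ones, then average by muscle identity. Leave gaps wherever crowding inside the bend prevents a measurement.

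As a routine check, matching muscles in neighboring segments should light up nearly together, with the wave passing in order around the body.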